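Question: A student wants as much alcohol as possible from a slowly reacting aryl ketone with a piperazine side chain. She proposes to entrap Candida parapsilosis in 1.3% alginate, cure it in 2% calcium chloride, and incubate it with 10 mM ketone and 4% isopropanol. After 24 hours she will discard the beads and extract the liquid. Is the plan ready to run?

Model answer: The plan adopts a customary matrix for a reaction in which catalytic performance limits yield. Matrix components can modify that performance, so a recipe that makes sound particles does not necessarily make the most productive ones.

Her calcium beads may work, yet leave ketone that the same cells could have reduced. Empirically, this yeast can achieve substantially higher conversion of slow, amine-bearing ketones when freshly gelled with zinc, although the mechanism is unresolved. Calcium lasts better through many cycles, which is worth nothing to someone discarding her beads.

She should therefore amend the plan to start with zinc. The beads should spend 12 hours in chilled 2% zinc chloride, followed by three Tris washes. A small test against matched calcium beads, both at 0.3 g per mL, should confirm conversion and enantiomeric excess before she scales up.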